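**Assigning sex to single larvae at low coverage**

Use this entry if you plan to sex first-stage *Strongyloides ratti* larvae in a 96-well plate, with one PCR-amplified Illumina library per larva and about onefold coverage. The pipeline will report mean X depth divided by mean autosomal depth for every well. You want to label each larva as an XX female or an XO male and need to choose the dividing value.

**What to do:** Set the boundary from known females. The obvious cutoff, 0.75, can label females as males, because XX infective larvae average about 0.7 in this type of library. That is a single-dataset figure, and outcomes aren't consistent across labs, so check it on your own bench.

Sequence several independently identified females, as close in stage as possible, using the plate's protocol. Call their mean ratio b. Males should fall near b/2 if they share the bias, putting the midpoint at 0.75b. Also compare the controls' X and autosomal depth in bins of equal GC content, and inspect the mapping if a deficit persists there.

**Is this certain to work?** No. The arithmetic is sound, but its accuracy on real larvae hasn't been established, and controls from another stage may have a different baseline. Plot the plate's ratios and look for groups near b and b/2.

**Decision:** Keep 0.75 when the controls are near 1. When they are lower, try 0.75b and leave borderline wells unassigned.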